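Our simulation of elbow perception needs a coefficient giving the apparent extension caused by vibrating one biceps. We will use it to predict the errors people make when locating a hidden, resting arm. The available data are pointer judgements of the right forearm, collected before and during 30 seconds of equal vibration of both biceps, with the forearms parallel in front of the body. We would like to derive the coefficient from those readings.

Ordinarily one would equate the coefficient with the measured shift, but that ignores the other arm's contribution. As a simple model, write the illusion as I = aR + b(R − L), where R and L equal one when the respective biceps is vibrated and zero otherwise.

Vibrating both gives a, whereas the simulation needs a + b. With parallel forearms, b is roughly 2–3°, so predictions would run about a fifth low. Rotating the left forearm outward 90° brings b near zero.

Because this mechanism is inferred, measure b in the posture being simulated, as each person's right-only illusion minus their two-arm illusion, before adding it.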